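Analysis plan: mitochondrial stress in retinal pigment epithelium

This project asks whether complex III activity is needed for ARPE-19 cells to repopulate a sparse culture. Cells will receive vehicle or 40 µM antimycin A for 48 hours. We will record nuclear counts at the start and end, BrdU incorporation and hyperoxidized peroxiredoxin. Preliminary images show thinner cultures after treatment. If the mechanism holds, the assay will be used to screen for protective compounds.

The conventional analysis would compare drug with vehicle across three repeats from one stock, which cannot separate complex III inhibition from that stock's other activities. Antimycin is a fermentation product, and lots that oxidize peroxiredoxin equally can differ sharply in their effect on growth. Exceeding the saturating dose offers no protection. Evidence for this is limited to H9c2 cells, so we will test it here before screening.

Lot will therefore be a factor in the design. Each independent run will include vehicle and a dilution series of three lots drawn from at least two suppliers. Respirometry will verify inhibition through 48 hours. One serum batch will be used throughout, followed by confirmation in a second.

The primary outcome will be doublings, log2(final nuclei/initial nuclei), minus vehicle doublings from the same run. Estimates will be presented by lot, without pooling discordant lots.

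We will assign arrest to complex III only if every lot produces it at doses that block respiration, and we will seek confirmation with myxothiazol. Continued division during a sustained block by any lot will mean that inhibition is insufficient under these conditions, and the screen will be redesigned.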